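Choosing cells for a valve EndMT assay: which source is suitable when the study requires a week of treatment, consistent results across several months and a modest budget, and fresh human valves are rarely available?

Primary porcine aortic valve endothelial cells are the best fit. They are well established in EndMT work, tolerate a week of treatment, and abattoir hearts are cheap enough to bank the whole study's cells at once.

Digest fresh leaflets in collagenase II, around 600 U/mL for ten minutes at 37°C, and gently swab off the endothelium. Grow on collagen I in DMEM with 10% FBS. Purify by CD31 sorting or clonal expansion, because interstitial cell overgrowth mimics EndMT. Freeze at least three independent isolations at passage two and use them by passage five.

Reserve one serum lot, check that your antibodies recognise pig, and pilot TGFβ1 at 2 to 10 ng/mL, refreshed every two days. Untreated cells should retain junctional VE-cadherin on day seven.

The alternatives suit particular needs:

- Commercial human valve endothelial cells are best for confirming key findings, but are costly and expand little.
- Ovine valve endothelial cells are a good substitute if sheep hearts are easier to obtain.
- Pooled HUVECs are convenient for optimising the assay or using human-specific reagents, but lack valve identity.
- Cells derived from iPSCs are worthwhile when patient genotype matters, though they add expense and batch variation.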